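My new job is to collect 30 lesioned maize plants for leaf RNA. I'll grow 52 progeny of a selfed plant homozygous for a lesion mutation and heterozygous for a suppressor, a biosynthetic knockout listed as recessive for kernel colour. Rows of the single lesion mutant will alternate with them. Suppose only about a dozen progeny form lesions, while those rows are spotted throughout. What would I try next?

Weather too mild for lesions would be most people's guess, but fully spotted neighbouring rows would rule that out.

I would turn to the expected ratio, which carries a dominance label from one trait over to another. A single functional copy may support one process fully yet leave another just short of the signal it needs to start.

Normal kernel colour in heterozygotes therefore doesn't promise me lesions in their leaves. A dozen out of 52 is close to what I'd get if they were suppressed. Resowing at the same scale would leave me short again.

Arabidopsis offers a precedent. The normally recessive sid2 prevents atips1 lesions in one copy, probably through a signal threshold, giving three clean progeny to one lesioned. For maize this is only a suspicion.

I would test my counts against 3:1 and 1:3, then genotype both classes. Dominant suppression should put two functional copies in the lesioned plants and make about two thirds of the clean ones heterozygous. If that is what I find, I'll plan on one quarter lesioned and raise about 170 plants to secure 30, with extra kernels for germination losses.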